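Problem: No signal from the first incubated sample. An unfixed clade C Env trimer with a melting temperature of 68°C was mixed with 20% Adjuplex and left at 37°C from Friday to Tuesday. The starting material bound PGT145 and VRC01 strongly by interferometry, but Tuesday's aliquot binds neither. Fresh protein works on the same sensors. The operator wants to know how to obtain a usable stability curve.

Carbomer-lecithin adjuvants such as Adjuplex can abolish detectable binding to unfixed Env within three days at 37°C, despite high thermostability. Apex and CD4-binding-site signals vanish together, so Tuesday was probably too late. Repeat at 0, 2, 6, 12, 24, 48 and 72 hours. Plot each antibody separately as 100 × response / untreated starting response, within the linear range. Few trimers have been characterized this way, so confirm loss on native gels. For longer survival, try cross-linking or saponin complexes, which leave roughly half the binding after a week.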